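Magnetic resonance spectroscopy is meant to identify metabolites in living tissue by their frequencies. In mouse lumbar cord, I learn, the supposed myo-inositol peak probably belongs largely to glycine, which sits almost on top of it.

Size-exclusion columns are used to count protein subunits, but shape and dissociation also affect elution, so an assembly of six can pass as the published four. Either way, one coordinate fits two answers and expectation picks between them.

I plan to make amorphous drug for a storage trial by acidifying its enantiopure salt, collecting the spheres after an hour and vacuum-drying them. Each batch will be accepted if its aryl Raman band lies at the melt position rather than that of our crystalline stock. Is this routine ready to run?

My acceptance rule also trusts one coordinate to have one explanation. Amorphous drug is my myo-inositol or tetramer, and an unrecorded polymorph could be the alternative. I might pass a crystalline batch and later admire its stability. The precedent is a single drug, but nothing in my routine excludes it.

That band can argue only against the stock form, and spheres can crystallize without losing their shape. Before starting, I'll add polarized microscopy of wet suspension and settled solid at several times during the hour. I'll also run powder diffraction on every dried batch, because drying can alter the form and replicates can differ. Acceptance will require no detectable order and a match to the melt's broad bands across the spectrum.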